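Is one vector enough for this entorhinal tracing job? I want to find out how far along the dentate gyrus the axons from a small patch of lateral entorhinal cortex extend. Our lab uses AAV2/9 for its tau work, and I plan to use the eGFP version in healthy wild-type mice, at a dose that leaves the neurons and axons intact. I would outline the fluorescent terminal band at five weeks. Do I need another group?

One vector is enough. The extra group matters when an expressed protein, such as P301L tau, destroys the projection. A co-injected reporter then appears in target neurons, and a reporter-only control gives false reassurance about specific spread.

Your axons will be intact. Both proposed routes for that labeling, escaped vector and leaked protein, require degeneration, so neither applies here.

Inject eGFP alone, confirm that the injection is confined to the intended patch, and outline the terminal band in serial sections. Read it as the terminal field of the labeled neurons.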